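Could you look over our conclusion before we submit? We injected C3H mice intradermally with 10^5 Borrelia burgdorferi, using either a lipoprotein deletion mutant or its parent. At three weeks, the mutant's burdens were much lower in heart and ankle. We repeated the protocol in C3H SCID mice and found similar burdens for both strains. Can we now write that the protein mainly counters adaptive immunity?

Not yet. In SCID mice, that inoculum may let a weak colonizer catch up, hiding a defect unrelated to adaptive immunity. Evidence for this is limited, so test both strains in SCID mice at 10^5, 10^4 and 10^3. If they separate where the parent infects reliably and is readily detected, confirm with about ten fresh mice per group, including a complemented mutant. A confirmed gap means the protein does something independent of adaptive immunity. Report all three doses. For now, write only that you detected no difference at 10^5.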